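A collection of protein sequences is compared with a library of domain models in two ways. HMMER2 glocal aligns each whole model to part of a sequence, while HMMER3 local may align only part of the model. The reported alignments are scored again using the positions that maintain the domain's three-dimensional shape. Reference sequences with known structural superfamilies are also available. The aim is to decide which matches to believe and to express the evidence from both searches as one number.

Start from the additivity of alignment scores: S = S_critical + S_remnant. DSSP secondary structure defines the critical positions. Failing that, combine conservation, predicted secondary structure, complexity and globularity, with each weight equal to that predictor's maximum of true-positive rate minus false-positive rate on known structures. If no position is critical, the method cannot apply. Otherwise, model calibration and database size convert the two sums to E_critical and E_remnant.

Consider now an unrelated sequence. Glocal alignment forces it through loops, whose penalties fall into S_remnant, so one would predict especially small E_critical values from HMMER2. That argument ignores which alignments are reported. Glocal output includes many poor full-length matches, whereas HMMER3 output consists of strong fragments that survived filtering. Selection is only a probable explanation, but the net effect runs against the prediction: about four fifths of HMMER3's reported false hits can be expected to reach 0.1, versus about half of HMMER2's.

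It follows that each program's false-hit distribution must be measured. Map each reference superfamily to all its models, search the complete library, and count hits to other models as negatives. With N_p reported negatives from program p,

FPR_p(t) = (number with E_critical ≤ t) / N_p.

Setting both rates to one target yields two cutoffs, with HMMER3's typically 100 to 1,000 times lower. This is the decisive step. Apply the same construction to E_critical/E_remnant, which is small when the core carries the match.

The rates now provide a common scale. Before cutting, pair same-model hits overlapping by at least 90%. With c denoting model coverage, which discounts fragments,

combined score = [(1 − FPR_2)c_2 + (1 − FPR_3)c_3] / 2,

where an absent hit contributes zero.

Since N_p × FPR_p errors pass, a lower rate can still mean more errors, so state counts. The denominator also shows why FPR is not the error fraction among accepted hits, and why changed versions, libraries or reporting rules require recalibration. The magnitudes above are provisional. Finish by checking errors and sensitivity on unused superfamilies and examining strong negatives for shared structure.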